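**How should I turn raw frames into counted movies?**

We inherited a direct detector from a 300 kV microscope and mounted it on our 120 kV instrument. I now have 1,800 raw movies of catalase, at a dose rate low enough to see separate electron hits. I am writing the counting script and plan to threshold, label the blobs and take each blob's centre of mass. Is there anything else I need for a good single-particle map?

**Best answer**

Yes. Keep the centre of mass for small blobs, but share each large blob's single count evenly among its pixels.

At your voltage, large blobs can be around a quarter of all hits. Their peak seems to stay near where the electron entered, while a dim tail pulls the centre of mass elsewhere. Backscattering is the likely cause, although that explanation rests on simulation. The brightest pixel therefore does clearly better than the centre of mass. Even sharing does better again, because it damps the fine-scale noise from uncertain positions.

1. Gain-correct, threshold and label connected pixels, recording each blob's size N.
2. Make a reconstruction for each size, using equal event counts and the same particles and alignments. Set the cutoff where the half-map Fourier shell correlation (FSC) worsens sharply. Start by treating N ≥ 5 as large.
3. Put small blobs at their sub-pixel centres of mass.
4. Add 1/N to every pixel of a large blob. You can tune this with weights I^p/ΣI^p, where I is pixel intensity, but p = 0 is the sensible default.
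5. If your format only holds points, store brightest pixels for large blobs and flag them. Before adding their image to the rest, multiply its Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. NPS is the noise power spectrum, and SNR = 2FSC/(1 − FSC), measured at equal counts.
6. Using all events and fixed alignments, plot SNR relative to ordinary centroid counting. Expect something like a fifth more at half Nyquist. Knife-edge measurements can be too unstable for this check.
7. Rerun everything from motion correction. The resolution gain with fixed alignments is small, but cleaner images also align better.

This advice comes from one detector model, so confirm the cutoff and ranking on yours. Chromatic aberration may still limit your catalase map.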